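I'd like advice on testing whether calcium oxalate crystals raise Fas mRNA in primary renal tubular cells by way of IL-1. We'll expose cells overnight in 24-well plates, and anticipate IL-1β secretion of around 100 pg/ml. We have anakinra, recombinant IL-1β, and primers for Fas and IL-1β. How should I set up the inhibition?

A competitive inhibitor only turns a signal down, and an output that is satisfied by a fraction of that signal may never register the change. Platelets, for instance, keep their shape when myosin inhibition halves their pulling force, probably because shape demands little myosin.

Fas is your undemanding output. It nears maximum at roughly 40 pg/ml, below your anticipated secretion, so weak blockade could hide IL-1's involvement.

Don't calibrate on IL-1β mRNA. Although it shares the receptor, it saturates much later and can fall tenfold with Fas unmoved. Map the Fas response to recombinant IL-1β down to baseline. Then raise anakinra against a challenge comfortably above 100 pg/ml, looking for a nontoxic dose that nearly eliminates Fas induction. Run vehicle, crystals and IL-1β, each with and without it, and trust a negative only if the IL-1β pair shows Fas blocked.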